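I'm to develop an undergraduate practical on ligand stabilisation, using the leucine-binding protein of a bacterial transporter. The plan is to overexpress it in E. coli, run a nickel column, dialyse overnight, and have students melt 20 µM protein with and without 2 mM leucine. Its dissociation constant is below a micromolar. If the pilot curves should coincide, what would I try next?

Too little leucine would be most people's guess, but I'll have a hundredfold excess, far above the dissociation constant.

I'm more struck that my untreated sample comes from a place full of the treatment. A baseline that is already stimulated leaves less room for a response. Glioblastoma cells grown with platelet extract have interferon signalling on before anyone doses them, which probably mutes their responses. My equivalent of that extract is the host's leucine, and I could end up scrapping a good teaching protein.

I'm tempted to argue from equilibrium that excess ligand must stabilise it anyway. But conventionally purified binding proteins can stay flat with millimolar true ligand and shift about 10 °C after exhaustive dialysis, probably through losing retained ligand. So I'd dialyse against four successive buffer changes, stirring hard, and repeat the identical pilot. Failing that, I'd unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and try leucine again.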